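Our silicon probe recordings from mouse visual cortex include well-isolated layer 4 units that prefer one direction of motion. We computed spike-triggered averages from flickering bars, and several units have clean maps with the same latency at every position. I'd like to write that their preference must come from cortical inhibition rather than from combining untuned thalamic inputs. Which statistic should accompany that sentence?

**Best answer:** That sentence would exclude a mechanism your recording could easily miss. Inputs sharing one time course can yield nearly the selectivity of a slow-to-fast arrangement if their fields vary in size, orientation or surround. Every bar recruits many overlapping inputs, so a spike-triggered average blends their shapes and need not tilt.

Put your effort into the inputs themselves. Find a neuron's preferred direction, then image glutamate at individual synapses on it, identifying the thalamic ones. Show bar noise at several orientations and average each synapse's responses by bar position in 20 ms bins. Read timing at the center, width at half maximum and surround from the flanks. Regress these against receptive field position along the preferred axis. Look especially for fields that grow, or turn parallel to the motion, toward the side where preferred motion exits. Use moving bars to confirm that the inputs are untuned.

The support is from feedforward simulations, so check that your summed inputs predict held-out motion responses. Inhibition needs its own experiment.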